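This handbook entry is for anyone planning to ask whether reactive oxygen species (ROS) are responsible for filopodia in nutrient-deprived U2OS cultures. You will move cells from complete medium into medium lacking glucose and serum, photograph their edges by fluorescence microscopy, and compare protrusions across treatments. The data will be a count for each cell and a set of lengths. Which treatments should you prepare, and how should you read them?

1. Choose catalase as your inhibitor, and keep propyl gallate out of this test. In starved U2OS cells, 20 µM propyl gallate raises the number of filopodia further. Anyone expecting an antioxidant to suppress them will read that as evidence against ROS, yet the response relies on H₂O₂. Catalase breaks down H₂O₂ and strongly inhibits the response.

2. Label actin with LifeAct, and plate enough cells for six conditions. The label makes thin protrusions visible in living cells.

3. Prepare the starvation medium from glucose-free DMEM, 20 mM HEPES and 5 mg/mL BSA. Rinse cultures twice with PBS before transferring them into it, so that leftover glucose and serum are removed.

4. Starve one culture with 60 µg/mL catalase and one without, both for two hours. This is the main comparison, because it asks directly whether the cells need peroxide to respond.

5. Starve a third culture with the same amount of heat-inactivated catalase. It receives the protein without the activity, which lets you attribute inhibition to the working enzyme.

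6. Give a fourth culture starvation medium with glucose added back. These cells lack only serum, so they separate the effects of the two withdrawals.

7. Keep the last two cultures fed, and expose one to 0.2 mM H₂O₂ for two hours. Peroxide induces filopodia without starvation, and the untreated culture provides the baseline.

8. Image all conditions with the same settings, and score number and length separately. A treatment can alter just one of them, and a combined score would conceal which.

9. Read the catalase pair first and the fed pair second. Expect far fewer filopodia with active enzyme and more with added peroxide, and report that pattern as showing that the starvation response depends on H₂O₂.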